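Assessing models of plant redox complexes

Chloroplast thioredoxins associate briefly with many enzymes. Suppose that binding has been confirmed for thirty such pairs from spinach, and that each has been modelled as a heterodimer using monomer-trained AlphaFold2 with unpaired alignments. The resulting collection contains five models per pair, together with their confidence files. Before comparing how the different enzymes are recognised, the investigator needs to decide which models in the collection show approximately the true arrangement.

Most people would begin by sorting on mean pLDDT. That number mainly reflects folding, however, and two well-folded proteins can be placed together wrongly. Restricting the average to the interface helps considerably, but barely improves on pTM. It recognises highly accurate poses well and is less dependable for approximately correct ones.

The better discriminator is usually the interaction energy between the chains. The probable reason is that this form of AlphaFold often leaves misdocked partners scarcely in contact, so that they gain little favourable energy.

**Preparation.** Clashes can overwhelm an energy calculation, so every model must first pass through Rosetta FastRelax. Apply starting-coordinate constraints to both backbone and side chains, and disable ramping so that the constraints hold throughout. Supply the input side chains and extra rotamers (-ex1, -ex2), and permit hydrogen optimisation and flips of His, Asn and Gln.

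**Classification.** Obtain the cross-interface binding energy from InterfaceAnalyzer under REF15, and list the most negative values first. Models at or below roughly −16 Rosetta units are probably correct. ZRANK2 and IRAD serve about equally well, the latter with a cutoff near −128.

**Corroboration.** Interface pLDDT is the mean over residues within 4 Å of the opposite chain, or zero in the absence of contacts. The strongest candidates combine good energy with interface pLDDT above about 84 or pTM above 0.8. Moderate confidence alone does not overturn a good energy.

**Calibration.** Laboratories have had mixed results, and energies vary with interface size and relaxation settings. Readers should therefore model related complexes of known structure, select thresholds that maximise sensitivity plus specificity, and bootstrap by complex. Energy should still outperform interface area when models lacking contacts are excluded.

The procedure applies to pooled models of known binders. It has not been shown to detect binding or to rank one pair's models best, and its advantage is untested for obligate complexes and AlphaFold-Multimer.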